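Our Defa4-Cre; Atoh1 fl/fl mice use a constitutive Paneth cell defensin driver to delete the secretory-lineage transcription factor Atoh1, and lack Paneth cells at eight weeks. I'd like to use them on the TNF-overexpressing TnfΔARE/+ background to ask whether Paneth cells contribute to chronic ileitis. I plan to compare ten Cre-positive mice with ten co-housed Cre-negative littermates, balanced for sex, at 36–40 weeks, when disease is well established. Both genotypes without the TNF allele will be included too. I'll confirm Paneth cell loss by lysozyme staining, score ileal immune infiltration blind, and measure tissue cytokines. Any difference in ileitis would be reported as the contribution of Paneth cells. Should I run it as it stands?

Co-housed littermates and blind scoring cover the obvious microbiota and observer problems, so I'm wondering about the deletion itself. It is Paneth-specific in a healthy young gut because Defa4 switches on in committed cells that normally leave no descendants. Would that hold after months of ileitis?

Injury and inflammation can push Paneth-lineage cells back into a stem-like state. Your Cre keeps deleting Atoh1 whenever a new cell enters that lineage, and missing lysozyme doesn't establish that those cells died. If one becomes a stem cell and takes over its crypt, all its descendants inherit the deletion. They would be unable to make goblet or enteroendocrine cells either, and patches without mucus could alter ileitis in their own right.

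I don't know how often that would happen, but would you notice? Lysozyme staining would look like successful Paneth ablation. Cre-positive mice without the TNF allele lack the inflammatory trigger, while inflamed Cre-negative mice retain Atoh1. The extra defect would therefore fall mainly in your experimental group and pass for a Paneth cell effect.

The late endpoint also matters for the controls. Advanced TnfΔARE ileitis itself depletes functional Paneth cells, so by 36–40 weeks your intended contrast may have shrunk while the unintended one has grown.

So I wouldn't run it unchanged. Move the main comparison to early disease, around 12–16 weeks, and stain for goblet and enteroendocrine cells alongside lysozyme in all four groups, looking for whole crypt-villus units that lack them. Attribute a difference to Paneth cells only if those other lineages are preserved and the inflamed controls still have Paneth cells.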